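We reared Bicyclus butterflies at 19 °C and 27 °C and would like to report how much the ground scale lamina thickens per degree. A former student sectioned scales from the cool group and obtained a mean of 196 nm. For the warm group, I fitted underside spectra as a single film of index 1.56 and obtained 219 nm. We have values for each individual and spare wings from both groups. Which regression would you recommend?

Put both groups on the same measurement basis before running any regression, because your 23 nm difference could come entirely from switching methods. A lamina's spectral features typically lie 40–80 nm to the red of those computed from its section, which inflates fitted thickness by 20–25 nm. Viewing tilt and sputtered metal cannot account for it. Your warm group might therefore section at 194–199 nm, leaving no apparent temperature effect.

That offset has not held uniformly across laboratories, so measure yours.

1. Record underside spectra of ground scales from both groups, covering several thicknesses.
2. Section those scales and measure them edge-on, with at least twelve readings across three scales per butterfly.
3. Estimate the mean of fitted minus sectioned thickness. Confirm it on butterflies excluded from that estimate, from both temperatures.
4. Subtract it from every spectral thickness.
5. Regress individual means on temperature, carrying through the calibration uncertainty. The slope is the corrected group difference divided by eight degrees.

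As a cross-check, compare the two groups using spectra alone.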